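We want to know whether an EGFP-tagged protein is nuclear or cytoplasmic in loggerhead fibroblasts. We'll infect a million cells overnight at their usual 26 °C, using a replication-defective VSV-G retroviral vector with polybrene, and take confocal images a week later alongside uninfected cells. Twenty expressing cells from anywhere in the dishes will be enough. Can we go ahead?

Autofluorescence is the obvious worry, but your uninfected cells will show what background looks like.

I also paused over running a tool from a warm host at a cool host's temperature, since such mismatches can reduce yield. These vectors reach fewer turtle fibroblasts at 26 °C than during a night at 37 °C, probably because their enzymes favour mammalian heat. When the number of recipients matters, infection should have its own temperature.

You will very likely incur that loss, but you need just twenty cells from a million. Even one in a thousand would leave plenty, and the share that misses the gene doesn't determine where the protein goes in the rest. Run it as written, at 26 °C with your normal biosafety level 2 practice.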